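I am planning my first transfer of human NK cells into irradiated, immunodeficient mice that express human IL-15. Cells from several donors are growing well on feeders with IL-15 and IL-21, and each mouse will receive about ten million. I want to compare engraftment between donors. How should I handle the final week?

Wash the cells two days before transfer and culture them without any cytokines, including IL-15, treating all donors alike. Cells kept stimulated until harvest can cause acute, donor-dependent weight loss that selectively depletes your groups. Resting can prevent this without reducing engraftment. Irradiation worsens the reaction, so keep it light, starting at 0.9 Gy four days before transfer for NOG-IL-15 mice. Findings are few and vary among labs, so test each donor against irradiation-only controls and weigh daily. If cell-related losses persist, rest for up to four days, viability permitting.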